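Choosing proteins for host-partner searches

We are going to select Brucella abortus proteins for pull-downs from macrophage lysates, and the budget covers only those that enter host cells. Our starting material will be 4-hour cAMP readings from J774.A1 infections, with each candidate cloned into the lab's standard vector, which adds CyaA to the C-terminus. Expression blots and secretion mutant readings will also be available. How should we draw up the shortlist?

Test CyaA at the other end of every candidate that lacks a secretion-dependent signal before you drop it. Some Brucella effectors read poorly with a C-terminal reporter and others need it there, so the standard vector alone could exclude a real substrate.

1. Shortlist candidates whose existing fusion exceeds background and clearly falls in the mutant. They need no second construct.
2. Mark the negatives as inconclusive, including those with good bands. Expression does not show that an orientation can report delivery.
3. Build N-terminal fusions for all candidates not yet shortlisted, keeping the backbone and promoter the same. Do not skip one on the strength of a relative's behavior, since proteins sharing a domain can favor opposite ends.
4. Put each fusion into wild type and a virB10 mutant, and confirm expression by anti-CyaA blot. The mutant shows whether a signal depends on secretion.
5. Run both orientations with uninfected cells and CyaA alone to define background, and with BPE123–CyaA to show that the assay works.
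6. Start with 10^5 cells per well in 96-well plates and 250 bacteria per cell. After 4 hours, wash gently five times with PBS, lyse, and measure cAMP by immunoassay.
7. Score each orientation separately against your own background, because cutoffs vary between setups. A signal that persists in the mutant does not support secretion-dependent delivery.
8. If both are negative and the controls work, check the blot and calmodulin-stimulated cyclase activity in bacterial lysate. Repair and retest scarce, clipped or inactive fusions, as these cannot give a meaningful negative. Record intact, active pairs as "translocation not detected at 4 hours" and unchecked pairs as inconclusive.
9. Send forward for pull-downs every protein with a secretion-dependent signal from either orientation.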